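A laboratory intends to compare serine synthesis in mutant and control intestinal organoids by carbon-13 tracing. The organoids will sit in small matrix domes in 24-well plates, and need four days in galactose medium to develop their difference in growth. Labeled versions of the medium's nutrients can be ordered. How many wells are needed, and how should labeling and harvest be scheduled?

The schedule depends on whether one nutrient must both create a state and measure it. Tying these jobs together can mean days of incubation with a label that scarcely enters the pathway. Separating them allows a fast probe, provided that the state persists while it acts.

In galactose-grown cell lines, glutamine labels 3-phosphoglycerate poorly, and galactose itself enters glycolysis slowly. Organoids may behave alike, in which case a week could be spent collecting signals too weak to expose a block. The cell lines tolerate a short glucose pulse with their block still visible, but that remains to be checked in organoids, where matrix may also delay delivery.

Schedule four unlabeled days, then spike [U-¹³C₆]glucose into the existing medium and quench after 10 and 30 minutes. First pilot the lowest dose giving substantial, similar 3-phosphoglycerate labeling in both genotypes. Two genotypes, two times and three replicates require twelve wells, with additions staggered to keep the timing exact. Add six unpulsed wells, in which raised 3-phosphoglycerate with low phosphoserine and serine would support a block predating the pulse.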